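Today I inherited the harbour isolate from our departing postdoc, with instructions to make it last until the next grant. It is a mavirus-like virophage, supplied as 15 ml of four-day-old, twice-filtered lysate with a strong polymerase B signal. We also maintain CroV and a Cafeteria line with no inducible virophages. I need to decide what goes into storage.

What I should store is cells, since free particles are said to lose infectivity when frozen. This week I will inoculate our line, leaving CroV out, and give the virophage seven days to integrate. Then I will dilute to single cells and cryopreserve clones that test positive for polymerase B. Adding CroV to a revived clone should release a little virophage, which I can bulk up once in the unmodified line at a multiplicity no higher than 0.01, with CroV at 0.1. Evidence on storage is slim, so I will try recovering one vial now.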